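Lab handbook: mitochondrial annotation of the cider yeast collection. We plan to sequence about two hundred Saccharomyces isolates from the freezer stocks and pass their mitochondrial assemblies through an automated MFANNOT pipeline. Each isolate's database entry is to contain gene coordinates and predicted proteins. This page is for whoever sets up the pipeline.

Run tables 3 and 4, and where table 4 restores conserved starts, keep its coordinates and translate with table 3.

1. Pilot both tables on several isolates and the curated S. cerevisiae reference. Table 3 alone can give AUA starts and wrong 5′ ends. Our bet is that its reading of AUA as methionine is to blame.
2. Compare core gene starts with curated homologs before anyone edits them, because edits hide what the program called. Count every offset, short or long, on either side.
3. If AUA calls turn into conserved AUGs under table 4, use that run's starts and ends as our first try. If table 3 already matches, it can stay.
4. Translate the extracted coding sequences with table 3. Our yeasts read CUN as threonine and AUA as methionine, and table 4 would write leucine and isoleucine.
5. Flag unusually short or long genes, since truncations, intron errors and readthroughs can outlast the change of table. Fix these by hand, and launch the full collection once the pilot agrees with the homologs.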